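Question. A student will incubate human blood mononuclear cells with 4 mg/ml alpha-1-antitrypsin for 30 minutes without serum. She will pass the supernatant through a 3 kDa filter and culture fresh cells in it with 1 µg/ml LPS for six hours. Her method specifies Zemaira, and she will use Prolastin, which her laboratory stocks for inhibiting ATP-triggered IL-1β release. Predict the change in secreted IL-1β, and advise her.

Model answer. One might fear that transferred antitrypsin will act directly on the fresh cells, but a protein of about 52 kDa is retained by her filter.

The weaker assumption is that one manufacturer's preparation can stand in for another's. Specifications control only selected properties, and a sensitive system may respond to the rest. Thus one brand of pentobarbital used to euthanise rats nearly abolishes their arteries' calcium response to flow, whereas another at the same dose preserves it. Additives are a possible explanation.

Here, too, the name and dose match while the source differs. Because her stock works in another assay, the student is likely to trust it, and would read an unchanged IL-1β level as evidence that the cells release no suppressor.

The prediction rests on specific knowledge of antitrypsin. Suppression by these filtrates tracks the free thiol of Cys232, although the mediator is unidentified and causation unproven. Zemaira, purified with a reducing step, is thiol-rich and lowers release by roughly 25–60%. Prolastin is thiol-poor, so she should expect approximately no change. Its success against ATP is no reassurance, since that assay favours the oxidized form.

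She should run a fluorimetric thiol assay after buffer exchange, dividing blank-corrected thiol molarity by protein molarity, about 77 µM here. She should then pilot a thiol-rich lot within donors, retaining Prolastin as a comparator.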